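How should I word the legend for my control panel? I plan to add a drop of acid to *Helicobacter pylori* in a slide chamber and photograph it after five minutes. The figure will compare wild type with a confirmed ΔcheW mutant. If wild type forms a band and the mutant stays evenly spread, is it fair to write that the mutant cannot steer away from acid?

**Best answer:** Yes, that is fair. A missing band misleads when you remove a receptor and leave the signaling pathway working. Cells lacking TlpB, for example, make no band but still flee acid within seconds using other receptors.

Your deletion is *cheW*, which couples the receptors to the kinase that controls steering. These cells are nonchemotactic, so no remaining receptor can direct an escape, regardless of timing or gradient shape. Take the photograph as planned and write, "The nonchemotactic ΔcheW control does not steer away from acid."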